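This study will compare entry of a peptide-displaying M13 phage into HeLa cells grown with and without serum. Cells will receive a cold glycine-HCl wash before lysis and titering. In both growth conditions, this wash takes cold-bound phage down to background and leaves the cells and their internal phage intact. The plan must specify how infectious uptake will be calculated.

**Rationale.** Lysate titers overstate uptake when stripping leaves phage on the surface, as acid does with the polysialic acid-binding phage PK1A2 on kSK-N-SH cells. That pairing calls for a full competition protocol with soluble receptor. Here, acid clears the surface without harming the cells or the phage within them, so it is the appropriate treatment.

**Analysis.** We will retain the acid wash, lyse under conditions that preserve infectivity, and subtract the titer of matched, unlysed cells. We will then compare internalized plaque-forming units per cell between the two growth conditions.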